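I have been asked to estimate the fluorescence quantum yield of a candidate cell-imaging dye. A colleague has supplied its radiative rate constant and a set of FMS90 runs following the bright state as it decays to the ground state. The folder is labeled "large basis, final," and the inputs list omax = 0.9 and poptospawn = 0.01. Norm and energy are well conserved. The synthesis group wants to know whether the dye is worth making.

With a constant radiative rate and mainly nonradiative decay, the yield is roughly that rate times the time integral of the bright-state population. Any artificial delay will therefore make the dye look too bright.

That makes omax = 0.9 my first concern. It sounds generous because a back-propagated child only needs its absolute overlap with existing functions to be below omax. But FMS90 also requires the child's overlap with its parent to exceed omax at the spawning point. Demanding 0.9 there can discard the very children that would carry population to the ground state. Conserved norm and energy cannot tell me whether they are missing.

Before integrating anything, I will repeat the same initial conditions at 0.5, with checks at 0.4 and 0.6. If those disagree, I will count accepted spawns and see which test refuses the rest. Dropping to 0.1 would just make the duplication test too strict.

The yield I send will come from the midrange runs. A higher yield from the inherited folder is probably an artifact and stays out of my error bar.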